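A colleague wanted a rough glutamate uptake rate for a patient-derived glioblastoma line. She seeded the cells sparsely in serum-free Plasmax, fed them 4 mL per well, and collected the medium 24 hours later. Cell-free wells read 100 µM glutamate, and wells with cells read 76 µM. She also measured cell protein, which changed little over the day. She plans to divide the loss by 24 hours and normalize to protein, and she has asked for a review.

Her calculation is sound. A next-day sample fails when the cells run out of glutamate before collection. Established glioblastoma monolayers in this medium can clear it in about 3 hours and spend the remaining 21 near zero, so that the loss records only how much was supplied. Those cultures need sampling in the first hours.

Her wells, however, still held 76 µM at collection. With few cells in a generous volume, glutamate was available all day, and 24 hours is the right divisor.

She should go ahead and multiply the fall in µM per hour by the volume in mL, then divide by protein in mg. A fall of 1 µM per hour in 4 mL is 4 nmol per hour per well, and dividing by her protein value gives average net uptake in nmol per hour per mg.

Clearance speed differs among laboratories and depends on the medium volume per cell. If she later plates more densely or feeds less medium, she should check again that plenty of glutamate remains at collection.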